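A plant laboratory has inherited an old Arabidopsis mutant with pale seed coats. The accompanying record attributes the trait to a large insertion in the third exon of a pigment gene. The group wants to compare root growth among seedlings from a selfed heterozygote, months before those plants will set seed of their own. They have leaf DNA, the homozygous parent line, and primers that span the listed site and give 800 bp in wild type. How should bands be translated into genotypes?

Each lane combines the products of two chromosomes, so begin with what each chromosome yields.

1. A normal chromosome gives a product of length L, here 800 bp.
2. An insertion of length I between the primers gives L + I, or nothing if that is too long to amplify. A primer inside the insertion supplies a junction band, J.
3. The three genotypes should therefore give L alone, L with J, and J alone. Recognizing a homozygous mutant depends entirely on L disappearing.
4. Pale seeds show that gene function is disturbed, but they do not locate the lesion. If it lies elsewhere, the mutant chromosome also gives L.
5. Selfing yields one quarter wild type, one half heterozygotes and one quarter mutants. If all give L alone, three quarters are miscalled. Even if J amplifies, mutants resemble heterozygotes.

The decisive step is therefore to amplify across the site in known homozygous mutants, beside wild type and a water blank, before growing the experiment. If L disappears from otherwise amplifiable DNA and sequencing confirms the junction, use three primers. If L remains, abandon that assay.

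Drosophila ebony illustrates the problem. Its e^1 allele can give a normal-sized product across the annotated insertion, whereas e^11 offers a visible deletion of about 500 bp. Results are mixed between labs and may not carry over to this plant, so test your own line.

If it fails, proceed as follows.

1. Choose an allele with a confirmed deletion of length D, locate its breakpoints, and put primers outside them. Expect L, L − D, or both.
2. Confirm both bands in known heterozygotes, because shorter products compete better, and check for 1:2:1 segregation.
3. Assess loss of product at the protein level if needed, since a mutant can retain abundant mRNA.

If the original allele is indispensable, sequence both parents and validate a tightly linked polymorphism instead.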